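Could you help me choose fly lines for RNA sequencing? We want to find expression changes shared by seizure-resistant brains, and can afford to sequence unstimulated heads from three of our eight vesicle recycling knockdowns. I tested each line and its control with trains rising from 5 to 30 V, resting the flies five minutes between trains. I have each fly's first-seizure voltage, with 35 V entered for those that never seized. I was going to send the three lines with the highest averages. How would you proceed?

First establish which lines are resistant before any stimulation, since that is the state you will sequence. Weak trains can apparently protect against later seizures despite five-minute rests, and more strongly in some genotypes. A fly entered as 35 V might have seized immediately at 20 V, so your averages could select the wrong lines. The evidence is slim and the mechanism untested, so check each candidate with its control.

1. Pilot a start comfortably above your typical responder's threshold in fresh flies. I will assume 20 V. Any highly sensitive line needs 1 V steps from 1 V.

2. Randomly split each genotype between 5, 10, 15, 20, 25 and 30 V and only 20, 25 and 30 V. This comparison matters most.

3. Give 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, until the first seizure. Check giant fiber responses with single pulses so that failed preparations are not counted as resistant.

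4. Replace your averages with the fraction seizing. Test knockdown against control within each arm by Fisher's exact test.

5. List first-seizure voltages separately for low-start responders, labeled as a selected subset. The other arm cannot resolve thresholds below 20 V. Fit censored models only where a genotype's fractions agree across arms.

6. From the fractions, calculate D = (knockdown − control, low start) − (knockdown − control, high start). Its standard error is approximately √Σ[p(1−p)/n], summing over the four groups, each with fraction p and size n. With 20 flies per group, expect a 95% interval near ±40 percentage points, so a nonsignificant D does not demonstrate agreement.

7. Where the arms differ, add high-start flies that wait mounted for 15 extra minutes. If they still seize readily, the weak trains are a likelier explanation than elapsed time.

Sequence the lines that resist under both schedules, even if fewer than three qualify. Keep those resistant only from the low start for a separate project on stimulation history.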